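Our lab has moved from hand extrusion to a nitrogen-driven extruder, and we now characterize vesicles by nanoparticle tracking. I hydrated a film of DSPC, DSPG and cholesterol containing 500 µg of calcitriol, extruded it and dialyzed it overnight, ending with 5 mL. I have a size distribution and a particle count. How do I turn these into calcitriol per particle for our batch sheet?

The natural first move is to divide 500 µg by the total number of particles, but that would probably overstate the payload about fiftyfold. DSPC liposomes containing cholesterol keep only around 2% of film-loaded calcitriol through extrusion and dialysis. Expect roughly 10 µg in your whole batch. Particle tracking cannot reveal this, because nearly empty vesicles are about the same size as loaded ones.

Measure calcitriol in the dialyzed stock by reversed-phase HPLC, then divide that concentration by the particle concentration. If you saved some suspension before extrusion, assay drug and lipid in both samples and correct for volume changes. Good lipid recovery with little drug points to poor loading.

For a higher payload, replace DSPC with unsaturated DOPC, which retains about 60% with little change in size or zeta potential. Swapping DSPG for cationic DPTAP will not help. These percentages rest on limited evidence, so confirm them by assaying batches from your own extruder.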